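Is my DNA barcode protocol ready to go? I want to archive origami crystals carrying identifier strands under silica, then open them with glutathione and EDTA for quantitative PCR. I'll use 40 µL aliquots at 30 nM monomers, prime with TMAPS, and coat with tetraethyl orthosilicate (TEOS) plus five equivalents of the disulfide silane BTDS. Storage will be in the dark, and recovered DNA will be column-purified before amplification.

Best answer: Most people will warn that EDTA inhibits PCR, but your column takes care of that. I'd think harder about growing one shell from two precursors at once. You choose what enters the tube, but reaction rates choose what reaches the surface first. A little of something quick can enclose the template before a lot of something slow has had much effect.

For you, that would probably mean a TEOS network around the barcodes, with too few disulfides in the places that matter. Trapped DNA would be lost at cleanup, and you might read the weak PCR signal as decay during storage.

The practical point is that TEOS can make these coatings resist glutathione despite five times as much BTDS. Support for this is limited and other groups get varying results, so check on expendable crystals. Don't assume that a smaller dash of TEOS is safe, either.

I'd leave it out and let a large dose of BTDS do the work. Shake each aliquot for 30 minutes at 4°C with 0.75 µL of TMAPS diluted 1:9 in methanol. Add about 1.9 µL of neat BTDS, bring it stepwise to room temperature over eight hours, and shake overnight.

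Before archiving, give test portions three hours with or without fresh 10 mM glutathione, wash, and allow at least three hours in magnesium-free Tris-acetate-EDTA. Electron microscopy should show disassembly only in the reduced portion. If both collapse, use more BTDS and coat for longer.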